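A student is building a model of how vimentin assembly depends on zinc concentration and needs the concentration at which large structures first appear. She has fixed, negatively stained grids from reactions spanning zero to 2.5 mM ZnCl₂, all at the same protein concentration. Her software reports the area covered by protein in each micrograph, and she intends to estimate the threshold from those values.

Plotting coverage against zinc assumes that grids retain every product equally, yet zinc bundles largely escape them. Roughly, observed material = assembled material × fraction retained. If retention falls as bundles form, as is suspected, coverage cannot locate the threshold.

Eliminating transfer and washing brings that fraction near one. Therefore, mix equal volumes of 10 µM vimentin and double-strength ZnCl₂ on a slide, cover, and wait 15 minutes without drying. Find the lowest concentration giving fibres by differential interference contrast, confirming them with fluorescent vimentin. Reserve grids for single filaments formed in NaCl.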